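It is easy to blame the donor when human natural killer cells make irradiated, IL-15-producing mice lose weight. Yet withholding stimulatory cytokines for the last few days of culture can prevent the harm. The cells probably carry their activation into the animal.

Likewise, yeast's ADH2 promoter can seem inherently feeble when minimal-medium cultures exhaust glucose and turn to ethanol. It is strong in cells raised on ethanol, and possibly suffers from limited protein synthesis after glucose runs out. In both cases, an apparently fixed trait depends on what came before.

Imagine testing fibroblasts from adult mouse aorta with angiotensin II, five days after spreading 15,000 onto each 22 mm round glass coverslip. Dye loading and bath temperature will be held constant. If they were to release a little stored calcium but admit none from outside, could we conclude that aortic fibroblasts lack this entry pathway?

That would define a cell type from a single upbringing, whose effects no controlled bath can be assumed to remove. In place of cytokines or glucose, these cells have behind them days at about 40 per mm². Their counterparts from mouse heart, grown so thinly, become myofibroblast-like and give just this result, by an unknown mechanism. Aortic cells may do the same.

Before declaring the pathway absent, grow part of the same preparation above the cardiac target of roughly 300 per mm². Seed 10,000 pre-plated cells in a 10 µL drop, adding medium after one to two humid hours. Test both cultures together. Entry inside the dense patch would show that the absence came from the plating.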